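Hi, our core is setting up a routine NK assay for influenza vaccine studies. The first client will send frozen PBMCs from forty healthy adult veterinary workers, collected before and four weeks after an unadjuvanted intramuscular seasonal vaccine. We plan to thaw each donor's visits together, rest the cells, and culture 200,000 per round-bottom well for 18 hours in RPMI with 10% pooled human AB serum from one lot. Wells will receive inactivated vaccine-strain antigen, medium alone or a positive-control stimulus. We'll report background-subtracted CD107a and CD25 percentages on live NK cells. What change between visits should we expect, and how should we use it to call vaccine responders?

My first expectation is a rise after vaccination, but I need to trace what would cause it in these wells. Inactivated antigen can activate NK cells through innate cytokines, through IL-2 from memory T cells, and through IgG complexes engaging CD16. Pooled adult AB serum almost certainly contains influenza antibodies, so that last route should drive much of the degranulation. Because both visits get the same serum, the donor's own antibody rise, the main effect of this vaccine, is essentially absent from the assay.

Boosted T-cell IL-2 could still raise CD25, although probably modestly with an unadjuvanted vaccine in already primed adults. CD107a will depend heavily on how well each sample's NK cells respond to a fixed supply of immune complexes. CD16 is shed after engagement, and I recall that its expression can stay reduced for weeks after intramuscular influenza vaccination, with weaker antibody-driven degranulation. I am unsure of the size and consistency of that effect, but it means a successfully vaccinated donor could show a fall.

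Thawing visits together, resting the cells and using one serum lot deal with much of the technical variation. They do not fix this problem. Medium-only subtraction cannot remove it because the complexes form only with antigen, and a positive control could look normal throughout. Occupational exposure to animal influenza might shift some baselines, but pairing largely handles that. Even if my recollection about CD16 is wrong, a donor with an excellent antibody response and little T-cell boosting could look unchanged.

I would expect a small, variable CD25 increase, with CD107a flat or possibly lower, although results differ between labs on how much these markers change when serum is held constant. Requiring an increase therefore carries a serious risk of labelling true responders as failures, and I would not call responders from this assay. I would report the two markers separately as continuous paired changes under fixed serum conditions, and base responder calls on haemagglutination-inhibition titres from paired donor sera, if the client can supply them.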